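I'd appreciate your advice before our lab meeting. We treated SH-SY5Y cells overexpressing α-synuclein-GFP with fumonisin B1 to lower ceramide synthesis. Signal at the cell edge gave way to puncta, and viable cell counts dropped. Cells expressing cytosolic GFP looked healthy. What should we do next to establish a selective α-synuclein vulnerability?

A quick conclusion could blame α-synuclein for what any abundant membrane-targeted protein would do. In yeast, this drug makes otherwise harmless anchored GFP punctate and toxic while leaving cytosolic GFP alone. Whether your cells behave likewise needs checking.

Express GFP bearing the C-terminal H-Ras membrane anchor from the same vector, at comparable abundance. Establish that untreated cells tolerate it and deliver it to the plasma membrane. Repeat the treatment, scoring puncta separately from viability. Divide treated by vehicle counts for each construct, and consider only changes beyond anchored GFP's as possibly selective.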